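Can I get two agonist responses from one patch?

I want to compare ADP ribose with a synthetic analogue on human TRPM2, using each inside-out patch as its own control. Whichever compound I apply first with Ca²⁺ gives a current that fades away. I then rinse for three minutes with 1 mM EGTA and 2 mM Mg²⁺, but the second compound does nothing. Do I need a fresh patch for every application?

Try changing the rinse first. Yours leaves roughly 1 nM Ca²⁺, which inactivated human TRPM2 appears to bind tightly enough to stay trapped. Reach low picomolar Ca²⁺ with 140 mM Na-gluconate, 10 mM PIPES and 10 mM of the chelator CDTA, pH 7.1. Omit Mg²⁺, which competes for CDTA, and both agonists, since ADP ribose stabilizes inactivation. The evidence is qualitative, so compare equal EGTA and CDTA rinses on one patch, probing for 1–2 s. Recovery is only partial and recovered channels inactivate faster, so fresh patches remain safer for quantitative agonist comparisons.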